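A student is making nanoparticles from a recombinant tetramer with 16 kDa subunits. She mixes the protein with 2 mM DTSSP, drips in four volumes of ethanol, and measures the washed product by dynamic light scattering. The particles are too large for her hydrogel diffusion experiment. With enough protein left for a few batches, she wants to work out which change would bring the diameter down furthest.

A quick answer, that more DTSSP would freeze growth sooner, probably has the direction wrong. Ethanol crowds protein into clusters that meet and part. Net growth equals joining minus separation. If DTSSP ties touching clusters together, separation falls, so diameter rises with dose. That mechanism is untested, but it points to an early dose of zero.

She should add ethanol without DTSSP, pellet the particles, sonicate them into amine-free buffer, and only then crosslink with 5 mM DTSSP for one hour at 4 °C. She should check both size and recovery, since unfixed cores may redissolve.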